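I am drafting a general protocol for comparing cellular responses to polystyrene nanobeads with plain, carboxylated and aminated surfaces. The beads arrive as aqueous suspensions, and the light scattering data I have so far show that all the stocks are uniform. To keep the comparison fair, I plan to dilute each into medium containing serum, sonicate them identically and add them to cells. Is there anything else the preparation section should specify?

What stands out is that aminated beads will be sonicated after they enter serum. That can create aggregates from a good stock, even at settings that leave plain and carboxylated beads well dispersed. The resulting change in dose or uptake could pass for a surface effect. A fair protocol should therefore specify the dispersion to be achieved and let the mixing vary.

Require a preliminary comparison of vortexed and sonicated aliquots of each diluted bead type, measured immediately with a medium blank. Adopt the mildest handling that consistently yields one dominant peak near the bead diameter and a polydispersity index of about 0.2 or less. Verify by electron microscopy that single beads predominate.

For aminated beads, begin with vortexing alone. Their zeta potential may approach zero in medium, but that need not mean immediate aggregation. They can cluster over a day, so require fresh preparation and a final size measurement.

This advice rests on a narrow range of conditions, so repeat the comparison whenever supplier, size or medium changes. Powders and clumped stocks may still need sonication.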